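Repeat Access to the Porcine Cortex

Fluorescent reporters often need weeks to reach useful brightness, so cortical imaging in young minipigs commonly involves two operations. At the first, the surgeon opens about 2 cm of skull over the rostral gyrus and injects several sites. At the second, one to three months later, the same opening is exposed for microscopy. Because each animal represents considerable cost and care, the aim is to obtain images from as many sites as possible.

The decisive choice is to inject toward the midline side of the opening. An even spread seems economical, but the growing skull remodels around a brain that changes little in size and tilts within it. In young Yucatans, bone covers the lateral part of the exposed cortex within 1–3.5 months, while the medial part remains in view.

1. Plan the craniotomy so that any fixed target falls in its medial half.
2. Make room by tilting the table 30–45 degrees head-up and bringing end-tidal CO2 to 33–35 mmHg.
3. Slide a flat, clear silicone (PDMS) disk 5–10 mm beneath the dural edges. Otherwise, healing dura adheres to the cortex and tears it on removal. Absorbable collagen is no substitute. Glue the disk to the dura, because loose disks wander and sutures tear out.
4. Inject through the disk in the medial half, spacing sites from front to back. Avoid the sagittal sinus and its veins, and allow for the objective's width.
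5. Map each site against the vessels and measure its distance from the rim.
6. Fit a rigid polypropylene ring to limit ingrowth. Keep it separate from the disk for gentler insertion, and close the skin over both, since pigs rub their heads.
7. At reopening, match the map, repeat the measurements, and image the most medial sites first. If the entire field is cloudy, look for a membrane beneath the disk, remove it, and replace the disk.
8. Follow the vessels of any missing site to the rim. Extend the opening laterally, resecure the disk, and check fluorescence before recording a failure.

This placement rests on limited, qualitative experience in young castrated males. No safe margin is established, and central sites may or may not stay visible. Use your rim measurements to refine the offset and to verify its direction in other breeds, ages, or skull regions.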